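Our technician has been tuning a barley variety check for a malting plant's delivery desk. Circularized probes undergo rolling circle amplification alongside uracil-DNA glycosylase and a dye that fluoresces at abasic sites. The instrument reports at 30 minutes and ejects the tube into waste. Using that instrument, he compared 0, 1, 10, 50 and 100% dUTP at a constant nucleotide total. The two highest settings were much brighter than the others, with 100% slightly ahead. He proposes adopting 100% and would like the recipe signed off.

Adopt 100% dUTP, with the ordinary replicate check before release. He selected the brightest condition at the time the instrument actually reports, which is the right basis for the decision.

Picking an early leader causes trouble when this kind of amplification is later left for several hours or overnight. High fractions hold their advantage for something like 100 minutes, after which mixes containing less than about 2% dUTP can become brighter. Here the tube is in the waste after 30 minutes. Whatever the curves might do afterward cannot affect the result, and a low fraction would sacrifice the rapid supply of labeling sites that this assay needs.

He can finish the work as follows.

1. Write the 30-minute reading time and the incubation temperature into the recipe, so that the mix stays tied to the conditions under which it was chosen.

2. Prepare fresh mixes at 0, 50 and 100%, calculating the fraction as dUTP/(dUTP + dTTP). Keep that sum, the other nucleotides, the enzymes and the dye at his existing concentrations.

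3. Run replicates of each on the delivery desk instrument, using equal amounts of circularized probe. Include the usual no-target control to confirm that the signal depends on the barley DNA.

4. Subtract the dUTP-free reading from each 30-minute value and compare the two high fractions. Keep 100% if it remains ahead. If they are indistinguishable, either will serve, and full replacement saves a pipetting step.

5. Record the chosen formulation and release it. Repeat the comparison if the probe, enzyme, dye or nucleotide concentration changes.

The time at which rankings reverse is not well established across different circles and dyes, but his decision does not rely on that estimate. He has measured the low and high fractions at his own endpoint, so approval need not wait for a longer incubation.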